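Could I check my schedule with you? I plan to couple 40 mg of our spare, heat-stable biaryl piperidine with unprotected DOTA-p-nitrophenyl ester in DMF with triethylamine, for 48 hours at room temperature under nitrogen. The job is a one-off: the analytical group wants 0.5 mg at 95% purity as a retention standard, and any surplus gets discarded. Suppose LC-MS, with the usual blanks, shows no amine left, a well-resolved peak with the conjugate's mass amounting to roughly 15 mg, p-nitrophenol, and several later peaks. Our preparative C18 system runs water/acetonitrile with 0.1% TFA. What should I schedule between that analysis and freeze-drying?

The first thing I would weigh is those later peaks. Unprotected DOTA has several carboxyl groups, and its monoester can contain some diester, so doubly coupled material is plausible, as are aromatic impurities carried in with your amine. Identifying them, or trying to convert them back into product, might be worthwhile if you needed yield. You have about thirty times the amount requested, however, and the surplus goes in the bin. Even a large error in that 15 mg estimate leaves you plenty.

Metals deserve a thought because you have made a chelator. A biaryl may bring palladium from a cross-coupling, and steel tubing can contribute iron. Any complex already formed would have a different mass, though, and your peak has the mass of the free conjugate. Further uptake is slow in 0.1% TFA at room temperature, where the ring nitrogens are largely protonated, so I see no reason for a scavenger or special column treatment.

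The p-nitrophenol might suggest a basic wash, but your conjugate is also water-soluble in base and would probably leave with it. Since the product peak is well resolved, the column can do that separation. DMF and triethylamine will run near the front, provided the sample is dilute enough to load properly. The isolated solid will hold some TFA and water, which would matter for a weighed calibration standard but should not alter its retention time in a buffered or acidified mobile phase.

I would therefore schedule a single preparative run, allowing about half a day. Dilute a third or so of the mixture well with aqueous starting eluent, make sure it is acidic, filter it and inject. Collect narrow fractions across the product peak, check them by analytical LC-MS, and pool only the central ones that exceed 95%. Then take off most of the acetonitrile and freeze-dry. I am confident that this will give the analytical group their 0.5 mg with a comfortable margin.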